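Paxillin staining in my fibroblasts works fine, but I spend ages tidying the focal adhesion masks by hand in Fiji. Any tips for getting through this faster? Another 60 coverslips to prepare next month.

I'd remove the cytoplasmic background before thresholding, then batch the analysis with Fiji's Macro Recorder.

1. Run Subtract Background with a radius around 2 µm (converted to pixels), then a Gaussian blur with sigma 1 pixel.
2. Apply one threshold method throughout, such as Otsu, within a phalloidin cell outline.
3. Use Analyze Particles at roughly 0.25 to 15 µm², checking against several manual masks from each condition.

If cytoplasmic haze causes most of the tidying, remove it at the bench. Try 30 seconds in 0.1% Triton in cytoskeleton buffer just before PFA to release soluble paxillin. Pilot this on two coverslips before committing all 60, since small nascent adhesions can be lost. If those matter, fix normally and train an ilastik or Labkit classifier instead.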